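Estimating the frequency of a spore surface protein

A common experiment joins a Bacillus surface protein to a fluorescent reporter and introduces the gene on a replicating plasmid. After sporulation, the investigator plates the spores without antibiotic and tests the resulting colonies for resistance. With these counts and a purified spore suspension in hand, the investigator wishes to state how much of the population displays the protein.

Integrate the fusion in single copy at a neutral chromosomal locus before measuring proportions. Plasmid-borne fusions can leave many spores dark despite marker retention above 99%, because resistance does not guarantee that the protein is made, matures and attaches. Integrated fusions are dimmer but typically label over 90% of spores. This guide derives from exosporium proteins in one species, so verify it. Select a few hundred spores in brightfield, score fluorescence against an untagged control, and report p = fluorescent spores / n, with standard error sqrt(p(1 − p)/n), for n spores scored.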